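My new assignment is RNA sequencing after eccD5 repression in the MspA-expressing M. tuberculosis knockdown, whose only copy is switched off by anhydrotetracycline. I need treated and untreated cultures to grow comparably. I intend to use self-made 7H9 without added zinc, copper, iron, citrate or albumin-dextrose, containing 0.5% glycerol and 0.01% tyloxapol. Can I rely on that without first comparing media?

Yes. In this recipe, this strain grows about as well as wild type, with or without 100 ng/mL anhydrotetracycline. Standard base would give me an already inhibited baseline, since either its zinc or its copper holds back the unrepressed strain. Iron does not, and wild type carrying MspA would look healthy throughout. Both zinc and copper must therefore stay out. Even wild type grows more slowly and less densely in my recipe, so I will allow extra time, use it for every sample, and collect RNA at matched growth phase.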